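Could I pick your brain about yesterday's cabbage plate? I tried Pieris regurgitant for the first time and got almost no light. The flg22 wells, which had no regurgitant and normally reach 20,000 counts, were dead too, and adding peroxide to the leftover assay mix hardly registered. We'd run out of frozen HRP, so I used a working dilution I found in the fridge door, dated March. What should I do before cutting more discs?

Get fresh HRP. That old dilution has almost certainly died, and the failed peroxide test puts the fault in the detection, so the plate says nothing about your regurgitant.

Make a 10 mg/mL stock and freeze single use aliquots. Prepare mix with 20 µg/mL HRP and 100 µM luminol, add about 10 µM freshly diluted peroxide, and read immediately. It should light up strongly. If it doesn't, replace the luminol, then check the peroxide, pH and reader settings.

Repeat that test with your working dose of regurgitant, which can quench the signal even when dilute. If the light drops, try dialyzing it (3.5 kDa cutoff) and retest the retained fraction at about 1:100, though small elicitors may be lost. Once the mix passes, cut discs, rest them overnight, and include flg22 with and without regurgitant.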